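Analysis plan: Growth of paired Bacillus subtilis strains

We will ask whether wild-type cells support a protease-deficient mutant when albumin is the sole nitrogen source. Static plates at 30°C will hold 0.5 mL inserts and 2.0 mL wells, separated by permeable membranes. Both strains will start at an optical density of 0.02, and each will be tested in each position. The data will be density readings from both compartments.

The two orientations will be analysed separately, because pooling them could average rescue with collapse. Producers alone pay for protease, while mutants anywhere in the connected liquid consume its products.

Our main predictor will be the starting mutant fraction: mutant density times volume, divided by the sum of density times volume for both strains. Wild type in the well gives 0.2, where we expect both to grow. Wild type in the insert gives 0.8, where neither may grow measurably.

To separate ratio from position, we will also keep wild type in the insert and seed fractions of 0.1, 0.2, 0.5 and 0.8 at three albumin concentrations. This check matters because other labs' results are mixed, and mixtures of some organisms match or exceed pure producers.

Outcomes will be total yield and mutant relative fitness (final fraction over initial fraction). We will initially allow nine days, extending each mixture to its own plateau.

Wild type facing cell-free medium will control for dilution. Three-day glutamate pairings will confirm that both strains can grow. Flat curves will not be scored as death, since starved Bacillus sporulates.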